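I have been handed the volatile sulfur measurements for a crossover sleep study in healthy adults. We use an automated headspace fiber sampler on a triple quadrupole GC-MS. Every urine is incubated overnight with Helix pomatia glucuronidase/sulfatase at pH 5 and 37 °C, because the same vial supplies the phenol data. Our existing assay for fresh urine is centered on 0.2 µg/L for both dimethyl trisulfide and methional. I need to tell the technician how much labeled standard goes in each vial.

Neither molecule has an obvious conjugation site, but this digestion can still raise both tenfold or more, whichever instrument follows. Our usual amounts would leave them underspiked and probably above the curve.

I'll calculate each spike as untreated concentration × urine volume × treatment factor, starting near 16 for dimethyl trisulfide and 11 for methional. For 5 mL, that means 16 ng and 11 ng, added after incubation. Those factors rest on little evidence, so I'll measure several urines both ways, calibrate analyte-to-standard ratios from 1:5 to 5:1, and adjust toward 1:1.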